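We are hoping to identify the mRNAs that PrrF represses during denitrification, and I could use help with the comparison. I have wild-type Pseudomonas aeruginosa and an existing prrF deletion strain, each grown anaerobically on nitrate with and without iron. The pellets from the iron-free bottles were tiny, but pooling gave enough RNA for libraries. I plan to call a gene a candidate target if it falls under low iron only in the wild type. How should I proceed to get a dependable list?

Differences between your strains arise when the wild type makes abundant PrrF and the mutant cannot. If PrrF never rises, real targets will be missed. That is the risk here, because withholding iron from nitrate-respiring cells almost stops division yet hardly induces PrrF or pvdS. Tiny pellets, even with low iron content, do not demonstrate a response.

Not every lab finds this, so measure both transcripts in your existing wild-type RNA first. If induction is weak, harsher depletion probably will not help. Instead, supply iron and add the Fe(II)-binding protein calprotectin, which allows growth and can raise PrrF by tens to hundreds of times.

First, prepare defined medium with nitrate at 10 mM, Fe(II) at 5 µM, zinc at 6 µM, manganese at 0.3 µM, and copper and nickel at 0.1 µM each. Add 1 mM calcium so that the protein binds metals tightly.

Second, transfer calprotectin into 20 mM Tris, 100 mM NaCl, pH 8.0. Divide its A280 in a 1 cm cuvette by 18,450 to obtain the molar heterodimer concentration.

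Third, try 0, 10, and 20 µM on the wild type, and keep the lowest dose that turns on PrrF with viable counts still rising. Give each strain that dose or the same volume of buffer.

Fourth, start from metal-replete precultures at OD600 0.05, using acid-washed glass vials that are stoppered and purged of oxygen. Incubate for about 8 hours at 37°C.

Fifth, before making libraries, confirm growth and increased feoB and phuR in both strains, plus increased PrrF in the wild type. Check that nirS or hemN exceeds aerobic levels. Do not require antR to fall or pvdA to rise, since those aerobic patterns can fail here.

Finally, rank candidates by the genotype-by-treatment interaction. Calprotectin also takes up zinc, manganese, and nickel, so track znuA and mntH2 and validate candidates independently.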